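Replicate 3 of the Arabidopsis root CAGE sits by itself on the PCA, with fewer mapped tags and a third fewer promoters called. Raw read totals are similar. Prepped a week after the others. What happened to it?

Most likely the later prep captured less capped RNA, giving a library with more background and fewer distinct molecules. Similar raw totals only reflect how the libraries were pooled. The quickest way to find the cause is to compare, across replicates, the fractions of reads lost at trimming, matching rRNA, mapping uniquely and falling at annotated promoters.

1. Cap selection was inefficient. Expect more rRNA, which often gets discarded as multimapping, and a smaller promoter fraction. Filtering helps if enough good tags remain. Otherwise, remake it with fresh reagents, particularly periodate and biotin hydrazide if you use cap trapping.

2. Input was low or material was lost during cleanup. Look for adapter dimers and, if you amplified, fewer distinct tag positions at equal depth. Another cleanup and resequencing will fix dimers, but lost complexity needs a new library.

3. The RNA degraded. A week at −80°C is harmless, but extra handling may not be. Tags will be more scattered through gene bodies. Run the leftover RNA on a Bioanalyzer and re-extract if its RIN is below about 7 or clearly worse than the others.

4. The sample carried foreign RNA, which happens easily with roots. BLAST a few dozen unmapped reads. Substantial microbial content argues for new tissue, since the plants may have responded too.

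Next, subsample all libraries to the same number of uniquely mapped nuclear, non-rRNA tags, call promoters again and redo the PCA on variance-stabilised counts. If replicate 3 rejoins the others, it was mainly short of usable depth, so keep it and top up the sequencing if needed. If it stays apart, inspect the genes responsible, because wounding or photosynthesis genes would point to harvest differences or shoot carryover.

If you remake it, prepare leftover RNA from a good replicate alongside to separate sample from prep effects. Batch correction can't rescue a batch of one, so if no material remains, report the analysis with and without it.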